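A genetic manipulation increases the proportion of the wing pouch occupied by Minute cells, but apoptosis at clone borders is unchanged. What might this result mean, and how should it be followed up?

My best bet is that the manipulation changes relative growth while competitive killing continues, although unchanged staining does not prove unchanged elimination. I would consider these explanations, in order:

- Minute cells may grow faster, or their neighbours more slowly. Measure absolute areas and EdU incorporation in both populations, and count nuclei to exclude cell enlargement.
- The groups may differ in sex ratio. Minute cells tend to cover more of the pouch in females than in males, with similar border death, so a female-rich sample can mimic rescue. Sex the larvae and check that the increase holds within one sex.
- Death may have fallen in a way the assay misses. Score Dcp-1-positive cells per Minute cell within two cell diameters of the border, and separately in the interior, including basal sections. Larger, smoother clones also expose proportionally fewer cells to winners.
- Clones may be more numerous or older. Compare clone numbers 24 hours after induction and check for developmental delay.

The most informative next experiment is to compare Minute and neutral clones, with and without the manipulation, at 48 and 72 hours after induction. Use 10 to 15 discs per group, all from one sex, in each of three repeats. A similar growth benefit in neutral clones suggests a general growth effect, whereas a preferential benefit in Minute clones suggests relief of their growth defect or of competition.

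If the benefit is Minute-specific, check an Xrp1 reporter and translation by OPP labelling. If death remains ambiguous, express p35 in the clones, since an advantage that persists with apoptosis blocked points to growth.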